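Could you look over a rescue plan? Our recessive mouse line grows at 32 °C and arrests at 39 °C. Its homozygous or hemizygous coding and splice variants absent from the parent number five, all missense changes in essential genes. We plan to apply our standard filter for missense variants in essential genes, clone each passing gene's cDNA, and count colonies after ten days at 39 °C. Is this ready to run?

Whenever a fixed rule stands between candidates and their test, I ask what it throws away. Rules modelled on familiar successes tend to discard the unfamiliar ones together. In temperature-sensitive cells, the casualties are genes needed only in the heat: their truncations fail a missense filter, and their dispensability at 37 °C fails an essentiality filter. That is why one normally keeps such variants and ranks by the cellular defect.

To do that damage, though, the filter must reject something. Your five variants are the whole starting list, and all five pass. Loosening the criteria would give you exactly the same constructs.

Run it as written. Test the five wild-type cDNAs beside an empty vector, and for any that restores growth and morphology at 39 °C, confirm that the mutant version does not.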